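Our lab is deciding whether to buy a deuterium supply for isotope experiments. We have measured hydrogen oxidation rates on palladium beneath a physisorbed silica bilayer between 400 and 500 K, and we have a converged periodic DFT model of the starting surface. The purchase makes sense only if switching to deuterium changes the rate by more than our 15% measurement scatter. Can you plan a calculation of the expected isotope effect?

The isotope effect depends on which steps control the rate, and that can depend on where the silica sits. Its unknown lateral position can alter individual barriers by about 0.7 eV, so one pathway might point you to the wrong step.

Start two series from your converged structure. Let the silica relax freely in the first. In the second, lock each silica atom's x and y but leave z free, since complete freezing would block lifting. Relax adsorbates and upper palladium layers throughout.

Within each series, run nudged elastic bands at the appropriate coverages for entry through each silica layer, surface reactions and water escape. Use bare palladium as a reference. Calculate free energy barriers for both isotopes, including zero-point energies, and apply k = (k_BT/h) exp(−ΔG‡/k_BT) with pressure and site area factors.

Solve the kinetics separately for each isotope and series, then scale forward and reverse constants together to identify the controlling steps. If both series predict a change well above 15%, the calculation supports buying. If they straddle it, report that range and try a small bottle first.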